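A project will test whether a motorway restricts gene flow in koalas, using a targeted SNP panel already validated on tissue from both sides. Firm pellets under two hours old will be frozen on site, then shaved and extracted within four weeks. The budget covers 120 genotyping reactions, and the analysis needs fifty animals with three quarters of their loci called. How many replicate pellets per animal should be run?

Model answer: One might doubt that the panel suits both populations, but it has been validated on each.

The number of replicates depends on how well a single sample performs, and here every sample is a cut taken from a stored object whose useful part is only skin deep. Such cuts probably collect the useful layer patchily, together with interfering material from below. Replication repeats any handicap of that kind.

For koala pellets, the layer is host cells and the interference probably comes from plant matter and inhibitors. The cause is uncertain, but freezing followed by shaving yields roughly a third of loci. Even two such replicates with no overlap would together cover only about two thirds. Three per animal would limit the project to forty animals, so it could spend its budget and still be unable to test the motorway's effect.

Change the collection method before allocating reactions. Shake each fresh pellet in the kit's starting volume of lysis buffer, remove it intact, freeze the wash at −20°C and extract from the liquid only. This leaves about a sixth of loci uncalled and is consistent between animals. Provisionally, use twenty reactions to standardise shaking and estimate the pass rate, seventy for one washed pellet per animal, and thirty for second washed pellets to check genotype agreement and replace failures.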